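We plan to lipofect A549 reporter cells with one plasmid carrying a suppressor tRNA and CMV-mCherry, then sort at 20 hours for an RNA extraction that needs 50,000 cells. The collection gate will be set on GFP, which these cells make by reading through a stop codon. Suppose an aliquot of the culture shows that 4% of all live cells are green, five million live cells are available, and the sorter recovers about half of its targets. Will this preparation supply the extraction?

Calculate the yield from the fraction of all live cells that show readthrough. A cell reaches the tube only if it is alive, falls in the GFP gate, and is recovered by the sorter. Calling the live count N, the green fraction f and the recovery r gives:

Yield = N × f × r = 5,000,000 × 0.04 × 0.5 = 100,000 cells.

That is twice the requirement.

This calculation goes wrong when the marker-positive fraction is substituted for f. In lipofected A549 cells, a Pol II marker sharing the plasmid sharply reduces the fraction with suppressor tRNA activity, although a CMV marker lights up about the usual number of cells at 20 hours. An estimate from red cells would therefore promise too many responders. A shortage would call for a comparison with the plasmid lacking the marker.

Here, however, both f and the sort gate come from readthrough itself. Whatever the marker costs is already included in the 4%, and enough cells remain. Keep the combined plasmid and sort as scheduled.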